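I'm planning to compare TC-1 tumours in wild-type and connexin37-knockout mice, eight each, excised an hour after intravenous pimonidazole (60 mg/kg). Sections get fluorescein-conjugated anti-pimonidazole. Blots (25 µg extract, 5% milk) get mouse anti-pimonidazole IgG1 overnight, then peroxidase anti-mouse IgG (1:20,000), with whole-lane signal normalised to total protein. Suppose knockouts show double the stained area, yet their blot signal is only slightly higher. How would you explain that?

Pimonidazole reaches the tumour, is reduced in viable hypoxic cells and binds their thiols. Free drug and small glutathione adducts are lost during processing, leaving protein adducts for both assays. Sections report the area above a threshold, whereas extracts average adducts over the whole sample, so a doubled area needn't mean doubled adducts. To explain a nearly flat blot, though, knockout staining would have to be much fainter, which you can check in your images.

The primary antibody might also recognise native proteins. It is directed against a foreign hapten and normally gives little signal in undosed tissue, so this is unlikely to be large enough to matter.

The extract also carries the mouse's own IgG, from blood and leaky tumour vessels, and your anti-mouse secondary will bind it directly. As a rough estimate, IgG at 0.1 to 0.5% of extracted protein puts 25 to 125 ng in each lane, which is ample for strong bands near 50 and 25 kDa on a reducing gel. Milk blocking and total-protein normalisation won't remove it, and whole-lane measurement counts it as hypoxia. If that background were four times the wild-type adduct signal, a true doubling would read as six against five, only 20% higher. Your directly conjugated section antibody avoids this problem.

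The likeliest explanation is that endogenous mouse IgG is compressing the blot difference, so the sections are the better guide and the knockouts probably do have more hypoxic tissue. Run a duplicate blot with secondary alone, ideally including a tumour from an undosed mouse, and expect those two bands to persist. Then detect adducts with your fluorescein-conjugated primary and peroxidase anti-fluorescein, or with rabbit anti-pimonidazole and a mouse-adsorbed secondary. Don't subtract one common background, because a connexin37 knockout could alter tumour vessels and therefore IgG content.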